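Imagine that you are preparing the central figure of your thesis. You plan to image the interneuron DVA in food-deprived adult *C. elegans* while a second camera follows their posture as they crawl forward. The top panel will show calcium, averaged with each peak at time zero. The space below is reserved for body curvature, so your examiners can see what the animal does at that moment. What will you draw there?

The customary choice is the sum of absolute body angles, and its weakness is that it stays nearly flat while the posture changes. On average, these peaks come with a short strengthening of undulation and a weakening of turning. Cancellation is the likely reason for the flat line, though the peaks might instead mark a phase of the bend that divides differently between the two measures. In either case, you see the change by pulling them apart.

So pool your wild-type signed angles and extract the principal components, which we call eigenworms. Subtract each angle's average over time, project, reconstruct, and restore the averages. Using just the first two eigenworms gives you undulation. Using everything else gives you turning. Within each frame, add the absolute angles of each reconstruction.

Now choose your peaks, leaving out reversals and pauses, since DVA activity rises then too. Average within each animal and then across animals, and compare the second or two on either side of zero. Under that calcium panel, draw three traces from the same peaks: undulation, turning and total bending.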